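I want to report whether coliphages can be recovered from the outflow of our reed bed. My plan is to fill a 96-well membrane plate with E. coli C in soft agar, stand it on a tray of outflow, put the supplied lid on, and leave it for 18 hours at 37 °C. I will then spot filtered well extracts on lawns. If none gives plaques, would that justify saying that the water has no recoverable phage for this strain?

Seal the wells with adhesive PCR film, such as Microseal B, before you incubate. As written, your plan would not support that conclusion. With lambda on E. coli overnight at 37 °C, soft-agar wells give phage under film and none under a loose lid, so water containing phage can look negative. Broth gives phage with either cover, though more under film.

To see how much this matters for your strain, take the underdrain off a spare plate. Give each half replicate wells of host in broth, host in 0.5% agar and medium without host. Put film on one half and a loose lid over the other, then incubate on a known coliphage at 10^6 PFU/mL. Note the remaining broth volumes, mix the agar with phage buffer, and filter and titre each well separately. Enrichment means that host wells exceed host-free wells, which can reach the reservoir titre by diffusion alone.

Keep the film unless the lid does at least as well after allowing for lost volume. Rerun any lidded negative sealed before you report that no phage was detected.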